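Until enough time has passed, a delayed effect and an absent one give the same reading. Morpholinos, which make cells skip a chosen RNA segment, peak within days in flat cultures. In mature retinal organoids they can keep gaining effect for weeks, possibly through slow entry and RNA turnover, so early harvests condemn useful reagents.

Antibiotic plates can mislead in a similar way. Resistant laboratory E. coli mutants usually form colonies within two days, but under sulfonamides they grow so slowly that they need about a week. Both false negatives come from borrowing a faster system's deadline.

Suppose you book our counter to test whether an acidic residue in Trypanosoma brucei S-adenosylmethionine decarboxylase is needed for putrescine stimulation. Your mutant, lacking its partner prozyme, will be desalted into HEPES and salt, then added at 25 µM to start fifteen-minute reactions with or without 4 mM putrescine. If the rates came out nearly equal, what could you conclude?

We would conclude little, because the verdict would rest on one early look at an altered system. Such a look cannot separate how far a response goes from how fast it gets there. Your fifteen minutes are the equivalent of the early organoid harvest or the two-day plate, and you could call the residue essential when the mutant remains fully capable of activation.

Even the wild-type enzyme appears to respond slowly to millimolar putrescine. We advise holding both arms, capped and without substrate, for two hours at 37°C, which reportedly leaves basal activity intact. Then start with prewarmed substrate. Include wild-type enzyme without prozyme, whose kcat/Km should rise roughly twentyfold. Since a mutant may be slower or less stable, sample preincubations from zero to three hours, and check that its putrescine-free rate stays level before interpreting the ratio.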